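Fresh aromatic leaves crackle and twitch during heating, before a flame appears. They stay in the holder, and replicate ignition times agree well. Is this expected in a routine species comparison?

Yes, this is normal for fresh leaves. Water turns to steam faster than it can escape and bursts the tissue, which makes the crackling, and in aromatic species rupturing oil glands may contribute. The twitching comes from those small bursts and from uneven shrinkage as the heated side dries first. Since the leaves stay in the holder and your replicates agree, the movement is not disturbing the measurement enough to matter, and you can carry on with the comparison.

There is no need to pin, cut or dry the leaves to quieten them, as that would change their heating or water loss and make the new runs hard to compare with those you already have. A few routine habits are enough for the remaining species:

1. Use one definition of ignition throughout, such as the first flame that lasts more than a second. Aromatic leaves sometimes give a brief flash of vapour before they catch properly, and you can note that separately.

2. Keep the sample mass, leaf orientation, heater setting and any pilot flame position the same, and mix the order of species within each session.

3. Hold the leaves in sealed bags somewhere cool, and weigh and oven-dry a subsample from each batch. Moisture often explains much of the difference between fresh species, so you will want it when interpreting the ranking.

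4. Clear any fragments and oily residue between runs, and wear eye protection in case a leaf spits.

You would only need to repeat a run if a leaf jumped out, lost a substantial piece or curled into the pilot flame. In the methods, it is enough to say that fresh leaves crackled and moved slightly before ignition but remained in the holder.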